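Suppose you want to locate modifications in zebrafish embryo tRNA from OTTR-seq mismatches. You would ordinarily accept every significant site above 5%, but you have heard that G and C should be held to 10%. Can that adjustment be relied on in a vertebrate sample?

Mismatches arise when reverse transcriptase misreads a modified nucleotide, but copying and sequencing ordinary nucleotides produces some too. With k mismatches in n reads, k/n therefore includes background.

In archaeal tRNA, G and C lacking known modifications mismatch more than A and U, often beyond 5%. Each base thus needs its own reference. Take the 75th percentile of its rates in mature tRNA reads, and test each site against that with a beta model.

As n grows, however, uncertainty in k/n shrinks until any persistent excess is significant, modified or not. A flat 5% then risks admitting false sites, so the required rate matters too. This leads to adjusted p < 0.05 with over 10% for G/C or 5% for A/U.

The rule is workable, although a higher common cutoff might serve equally well, and zebrafish may need other numbers. For each base, calculate the fraction of well-covered, established unmodified positions, away from modifications, that are significant above 5%. Keep 5% if all four backgrounds lie well below it. If G or C passes clearly more often, move that base to 10% and list its weaker significant sites as candidates.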